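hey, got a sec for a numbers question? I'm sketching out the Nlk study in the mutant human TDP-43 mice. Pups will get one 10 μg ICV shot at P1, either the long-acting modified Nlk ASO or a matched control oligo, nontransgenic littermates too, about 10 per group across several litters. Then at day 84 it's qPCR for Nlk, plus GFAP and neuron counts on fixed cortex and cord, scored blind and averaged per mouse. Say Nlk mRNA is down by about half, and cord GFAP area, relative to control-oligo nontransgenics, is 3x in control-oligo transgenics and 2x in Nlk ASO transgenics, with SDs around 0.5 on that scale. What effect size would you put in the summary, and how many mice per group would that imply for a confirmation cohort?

I'm picturing a cord astrocyte at P1. Within minutes to hours, oligo arrives in the CSF and gets taken up, perhaps provoking a brief innate response. Over twelve weeks that response should fade and growth dilutes the drug, while mutant TDP-43 keeps stressing nearby neurons. Prompt fixation then preserves the accumulated GFAP, which changes too slowly for final handling to matter.

Could lingering oligo inflammation distort that? All three groups get matched chemistry, so shared irritation can't create the treatment difference. The control sequence would need to add a whole baseline's worth of GFAP beyond the Nlk sequence, twelve weeks after one dose. I think that's unlikely, and it should show up as gliosis in the control-oligo nontransgenics.

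So I'd report a drop from 3x to 2x: 33% less cord GFAP area, or 50% of the disease-associated excess, with about 50% Nlk knockdown. The difference is 1.0 (95% CI roughly 0.5 to 1.5), giving Cohen's d of about 2. At two-sided alpha 0.05, that implies 6 mice per group for 80% power or 7 for 90%. Since first estimates often shrink, I'd use 12 per group across several litters, which gives about 80% power for a difference of 0.6.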